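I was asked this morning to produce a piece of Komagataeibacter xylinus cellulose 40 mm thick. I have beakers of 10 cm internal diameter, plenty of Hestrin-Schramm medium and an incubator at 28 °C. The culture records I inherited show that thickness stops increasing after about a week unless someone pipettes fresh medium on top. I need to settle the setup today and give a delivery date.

I should grow the first pellicle into woven stainless steel mesh with 1 mm openings, fixed at the starting liquid level. Gentle feeding alone is tempting, but a floating pellicle gains weight, and even a millimetre of medium can put it under. A replacement would grow above it every few days, and I would deliver a loose stack.

My instinct is to buy finer mesh for easy peeling, but at 0.2 mm the cellulose would never take hold. At 2 mm I would leave more of my product stuck in the wires. The support for that choice is only qualitative, so I'll check attachment early.

I'll hang the mesh level from the rim, secure it, and fill with inoculated medium until the meniscus touches it. My cross-section is about 79 cm², so once the pellicle forms I'll add 0.1 × 79, or 7.9 mL, each day without moving the mesh.

At slightly under 1 mm of growth daily, I'll quote seven to eight weeks and leave 60 mm of headspace. At harvest I'll cut vertically and make sure that no layers slide.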